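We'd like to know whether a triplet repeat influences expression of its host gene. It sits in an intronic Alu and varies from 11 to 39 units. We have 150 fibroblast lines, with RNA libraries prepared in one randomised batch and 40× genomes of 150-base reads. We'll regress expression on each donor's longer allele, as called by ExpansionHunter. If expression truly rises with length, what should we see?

Batch effects are the usual worry, but your single randomised preparation deals with that. I'd look instead at the predictor, whose upper range approaches the size of the window used to measure it. Randomly placed windows seldom enclose something that nearly fills them, so the evidence gets thinnest at the high end.

Your long-allele donors have great leverage on the slope, and theirs are the least secure genotypes. At this kind of repeat, ExpansionHunter can disagree with long-read amplicons in over half of those with longer normal alleles, probably because spanning reads are scarce and Alu flanks anchor poorly. You might see a blurred or distorted trend, or miss a real one. I can't predict the direction: HipSTR often loses the long allele, but ExpansionHunter needn't err the same way.

Measure the repeat afresh in all 150 lines, and take just the SNP haplotypes from the genomes. Run long-range PCR with primers in unique sequence, aim for roughly 3,000 nanopore reads through the repeat per line, and call with TRGT using fixed boundaries. Basecalling can shift counts even at that depth, so hold the model constant and compare a subset with capillary sizes before quoting an effect per triplet.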